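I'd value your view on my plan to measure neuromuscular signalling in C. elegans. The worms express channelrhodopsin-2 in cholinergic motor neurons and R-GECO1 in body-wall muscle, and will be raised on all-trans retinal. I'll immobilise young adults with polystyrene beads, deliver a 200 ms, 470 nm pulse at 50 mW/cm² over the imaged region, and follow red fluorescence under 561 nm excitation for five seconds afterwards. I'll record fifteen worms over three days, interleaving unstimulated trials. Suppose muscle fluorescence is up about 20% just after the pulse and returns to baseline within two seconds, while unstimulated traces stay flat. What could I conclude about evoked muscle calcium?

That looks like evoked calcium, but your blue pulse also hits the muscle, and R-GECO1 brightens reversibly under blue light without any calcium change. Could that be big enough? At 50 mW/cm² the dose is modest, but I can't assume the effect is negligible against a 20% rise, and it fades over roughly a second, just like your signal. Unstimulated trials omit the light, so they cannot separate the two. I'd give identical pulses to siblings raised without retinal, or better, worms lacking channelrhodopsin, and count only the excess response, or switch to jRCaMP1b. As planned, you couldn't conclude how much of the transient, if any, is evoked calcium.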